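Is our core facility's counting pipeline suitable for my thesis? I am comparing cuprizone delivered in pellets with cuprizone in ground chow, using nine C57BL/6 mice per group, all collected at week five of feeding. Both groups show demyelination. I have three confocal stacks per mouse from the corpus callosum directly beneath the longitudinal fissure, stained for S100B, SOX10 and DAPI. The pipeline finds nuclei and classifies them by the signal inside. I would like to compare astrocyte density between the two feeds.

Use the pipeline with the stains you already have. The main thing to settle before counting with S100B is whether it labels most astrocytes in the place and condition you sampled. Out in the lateral corpus callosum, it can overlook around a third of them, and a change in that share can look like a change in cell number. For lateral lesions, I would suggest GFAP and a co-stain to compare the markers in each group.

Your stacks come from directly beneath the longitudinal fissure, which puts them at the midline, and both groups are demyelinating wild-type mice. There, S100B is present in almost every GFAP-positive cell. It also fills the nucleus, so it suits your software.

1. Code the files so that you cannot tell which feed each mouse received. Outline the callosum over the same width around the midline in every stack.

2. Segment the DAPI nuclei in three dimensions, checking that crowded nuclei are split properly.

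3. Score S100B within each nucleus, applying one thresholding rule throughout.

4. Drop every SOX10-positive cell, because some oligodendroglia also express S100B.

5. Count a subset from each group by hand, still blinded, and compare it with the output. If the pipeline struggles in dense lesions, adjust it or finish manually.

6. Divide the counts by the sampled volume and average the three stacks for each mouse. Compare the feeds using nine values per group.

7. Describe the outcome as the density of S100B-positive, SOX10-negative astrocytes at the callosal midline. If you find a difference and want to claim that total astrocyte number changed, confirm it with an independent marker such as ALDH1L1.

Switching to GFAP for this comparison would bring in few additional cells while making you decide which nucleus each reactive fiber belongs to. You can start on your existing images today.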